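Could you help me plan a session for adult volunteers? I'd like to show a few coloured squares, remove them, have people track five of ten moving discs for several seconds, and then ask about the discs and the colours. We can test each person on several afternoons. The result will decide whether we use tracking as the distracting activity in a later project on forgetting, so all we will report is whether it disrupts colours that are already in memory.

Your sequence suits your question, so keep the tracking inside the retention interval.

That arrangement causes trouble when someone wants to know whether the two tasks harm each other. Memory suffers, but tracking often shows no cost, and an unchanged tracking score is weak evidence of independence. You are drawing no conclusion about tracking costs. You need the colours to be stored before the distraction begins, and your plan provides that.

1. Calibrate each task alone for each volunteer. Set disc speed first, between 2 and 20 degrees per second. Then set the number of colours, between 3 and 7, with the discs moving at that speed but ignored. For each task, run 50 broadly spaced trials and 50 near threshold. Aim for 70% correct, which should rise to about 75% with practice.
2. Begin each trial with the colours, and then remove them.
3. Show the ten discs, ring the five targets, remove the rings and run the motion for several seconds.
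4. Ring one disc, which is a target on half the trials, and collect the tracking answer.
5. Restore the colours, with one replaced on half the trials, and ask whether anything changed.
6. Include memory-only blocks with identical displays and the same delay, in which volunteers ignore the discs. Counterbalance block order, and collect about 250 memory responses per condition from each person.
7. Fit a logistic regression of memory correctness on condition, for each person as well as for the group. The memory cost is logit(memory-only accuracy) minus logit(accuracy with tracking), where logit(p) = ln[p/(1−p)].

Report that cost with its confidence interval. If it is reliably positive, conclude that the tracking task disrupts stored colours, and use it as your distracting activity.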